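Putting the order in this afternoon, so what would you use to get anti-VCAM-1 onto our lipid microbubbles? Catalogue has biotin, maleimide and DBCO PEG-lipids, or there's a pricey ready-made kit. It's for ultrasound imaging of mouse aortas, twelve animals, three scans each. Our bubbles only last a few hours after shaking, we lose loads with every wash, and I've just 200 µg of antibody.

I'd buy the biotin PEG-lipid and some streptavidin. Coupling takes minutes, which suits short-lived bubbles, whereas maleimide and DBCO usually need an hour or more and a larger antibody excess.

1. Include about 5 mol% DSPE-PEG2000-biotin, replacing some of your ordinary PEG-lipid.
2. Biotinylate the antibody beforehand with a 10 to 20-fold molar excess of NHS-biotin, then desalt and aliquot. It must be free of BSA, Tris and glycine.
3. Shake the bubbles and wash once to remove free biotin lipid. Spinning in a capped syringe at about 300 g for two minutes and draining from below limits losses.
4. Add roughly 3 µg streptavidin per 10 million bubbles, mixing quickly to avoid clumping. Wash after 15 minutes.
5. Add about 1 µg antibody per 10 million, leave for 15 minutes, wash and count.

Starting with 30 million bubbles per scan uses about 110 µg across 36 scans, but do a pilot to check that enough survive for your dose. Order an isotype control too.

The kit is worth the money if three washes leave too few bubbles, since streptavidin-coated kits generally need none. If your scans are weeks apart, I'd choose maleimide despite the slower coupling, because mice can develop antibodies to streptavidin.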